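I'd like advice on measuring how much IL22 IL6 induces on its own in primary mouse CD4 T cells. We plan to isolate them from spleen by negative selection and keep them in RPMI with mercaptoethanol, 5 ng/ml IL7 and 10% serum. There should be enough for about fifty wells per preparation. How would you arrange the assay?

Start with the medium, which already delivers a signal to your cells. Putting an ingredient in every well lets you subtract what it does alone, but any boost it gives the treatment gets credited to the treatment.

Your IL7 could inflate the IL6 effect in that way. It synergizes with IL6 in one mouse lymphoma line while inducing little IL22 itself, though primary cells need their own test.

Wash the IL7 out, then give 0, 1, 10 and 50 ng/ml IL6, each with and without 5 ng/ml IL7. Keep the low doses, since saturation can hide synergy. With a positive control in both arms, quadruplicates take 40 wells. IL6 alone minus vehicle is the figure you want. If both cytokines minus IL7 alone is reproducibly larger, the response is more than additive. Before attributing that to secretion, recalculate per viable cell and confirm that the IL7-free cells still answer the positive control.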